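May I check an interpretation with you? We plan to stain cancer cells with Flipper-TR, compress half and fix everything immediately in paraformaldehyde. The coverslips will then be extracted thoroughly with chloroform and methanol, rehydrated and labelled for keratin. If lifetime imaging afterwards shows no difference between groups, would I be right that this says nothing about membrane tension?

Writing off a signal because of processing can be premature, provided that the feature being detected remains. An antibody can still find plant pectin, for example, after alkali has removed the esters it favours. Similarly, paraformaldehyde leaves membranes in place, and prestained cells fixed while stretched can retain a longer Flipper-TR lifetime.

Your coverslips, though, also pass through chloroform and methanol, which dissolve membrane lipids. The probe reports packing within a bilayer, and that bilayer will be gone. Any residual fluorescence cannot report its tension, however promptly you fixed the cells.

Your reading is therefore right, and no additional control is needed to establish it. Go ahead with the keratin imaging as planned, and draw no conclusion about membrane tension from these coverslips.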